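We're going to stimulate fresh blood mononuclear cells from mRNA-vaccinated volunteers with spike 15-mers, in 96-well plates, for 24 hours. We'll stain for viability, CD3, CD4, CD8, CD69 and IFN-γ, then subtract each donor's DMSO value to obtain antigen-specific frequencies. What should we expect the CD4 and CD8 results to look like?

Your prediction depends on treating a cell's appearance as proof of its identity. Such signs can lose their exclusivity as conditions change, leaving the intended group credited with outsiders. Hormone-treated chickpeas offer an example: their uninfected root swellings eventually develop the pink interior normally taken to mean bacterial infection.

Your sign also spreads with time, though for its own reason. Peptide-specific T cells release IFN-γ, which by 24 hours has induced MAIT, γδ and NK cells to produce it. These can make up most producers. Your CD3 gate removes only the NK cells, so expect inflated frequencies, probably worst for CD8, which most MAIT cells express. The data will look convincing, because bystanders are CD69-positive and the DMSO wells, lacking the initial response, stay low.

For frequencies that you can call antigen-specific, cut the incubation to about eight hours. If you need the full day, add TCRγδ, Vα7.2 and CD161 antibodies, and remove γδ cells and Vα7.2+CD161-high MAIT cells ahead of the CD4 and CD8 gates. Compare each donor with and without those exclusions to see how much bystanders contribute.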